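An engineer would naturally assume that a microchannel which leaves its mold at full depth will carry the intended flow. In a water-softening polymer composite, however, the soaking and heating needed to attach a lid can remove half the depth or more. Inspection cannot vouch for steps that it does not cover, and so promises too much.

**Worked case**

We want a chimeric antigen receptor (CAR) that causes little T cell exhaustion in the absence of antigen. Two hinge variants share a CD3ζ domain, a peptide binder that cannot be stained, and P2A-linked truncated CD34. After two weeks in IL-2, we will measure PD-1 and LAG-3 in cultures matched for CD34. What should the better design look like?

Here too, an intermediate is being accepted for the product. CD34 corresponds to the freshly cast channel, and accumulated receptor to the sealed one. The better design should show few exhaustion markers, but so should cells with hardly any CAR. We could select an expression failure and praise its hinge. Although it is unexplained and of unknown frequency, near-total loss of CAR can affect one of two similar constructs while sparing CD34.

The result is therefore interpretable only if an anti-CD3ζ blot precedes the matching. Around day five, lyse five million cells per variant and an untransduced control. Measure the extra band above native 16 kDa CD3ζ, dividing by loading signal and CD34-positive fraction. Compare exhaustion if expression is similar. If one CAR is barely detectable, check its sequence and retest it without the marker cassette.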